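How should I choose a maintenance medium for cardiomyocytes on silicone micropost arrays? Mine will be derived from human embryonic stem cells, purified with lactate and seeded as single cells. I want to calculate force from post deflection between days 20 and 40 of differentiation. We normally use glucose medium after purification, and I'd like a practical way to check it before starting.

Run it against continued lactate right through day 40. In single, lactate-purified hiPSC cardiomyocytes on hydrogels, restoring glucose can produce bigger, stronger cells at day 20 that subsequently weaken and drop out sooner. An early check can therefore pick the wrong medium. Results vary from lab to lab, and with your cells and posts this is only a risk to test.

Divide one batch between your normal medium and glucose-free RPMI 1640 supplemented with glutamine, B27 and sodium DL-lactate, initially at 4 mM. Feed every two days. For each medium and post stiffness, map about 100 cells and record them at 1 Hz on days 20, 30 and 40. Compare geometric mean force, force relative to day 20 and the number still measurable. Score detachment separately from stopped beating, then do a live/dead stain.

If cells mostly come off the posts, fix adhesion first. Otherwise, carry on with glucose unless lactate keeps force and cell numbers up better, in which case confirm with another batch and switch.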